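RNA can cling to antibody-coated beads even after washing and nuclease treatment. When researchers use electric pulses to load RNA into tiny vesicles held on those beads, the clinging material gets counted as cargo, and pulsed and unpulsed samples look misleadingly alike.

Nitrocellulose membranes are meant to catch RNA crosslinked to protein and let free RNA through. Some products keep free RNA too, for unknown reasons, which inflates the bound signal. In both cases, a solid used only for handling keeps something it was never meant to keep.

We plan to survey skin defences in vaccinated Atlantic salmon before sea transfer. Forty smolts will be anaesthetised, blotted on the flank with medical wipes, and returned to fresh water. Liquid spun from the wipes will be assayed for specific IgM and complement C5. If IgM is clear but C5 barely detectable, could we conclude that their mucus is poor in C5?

Here too the sample passes through a solid before measurement, and such solids can withhold some components more than others. The pattern matches, though the chemistry may differ.

| Part | RNA methods | Salmon survey |
|---|---|---|
| Solid | Beads or membrane | Wipe |
| Retained | Free RNA | Probably C5 |
| Measured | What stays | What leaves |
| Error | Too high | Too low |

The conclusion would be unsafe, because a collection loss could pass for weak defences.

Good IgM recovery cannot vouch for C5. In salmon mucus, wipes preserve specific IgM while reducing C5, gauze shows the opposite preference, and cotton reduces both, although few products have been tested. Divide scraped mucus into 300 µL aliquots, and spin them in 0.45 µm filter tubes with wipe, gauze or no absorbent. Express each protein's concentration as a percentage of the no-absorbent value. Then collect C5 separately on a material with high, steady recovery, trying gauze first.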